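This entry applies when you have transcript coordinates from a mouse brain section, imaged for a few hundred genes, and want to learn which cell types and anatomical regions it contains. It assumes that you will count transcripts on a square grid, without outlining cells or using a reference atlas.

In such data, cell-sized bins can make independent component analysis devote many components to one gene each.

1. Begin with 40 µm bins, because they yield more multigene signatures and still pick up dispersed cells such as microglia.
2. If you need sharper maps, analyze one section identically at 10, 20 and 40 µm, since the starting width rests on limited evidence.
3. Inspect markers and clusters, because counting one-gene components may not track cell-type recovery.
4. Adopt the smallest width where expected cell types retain several coherent markers and clusters make sense.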